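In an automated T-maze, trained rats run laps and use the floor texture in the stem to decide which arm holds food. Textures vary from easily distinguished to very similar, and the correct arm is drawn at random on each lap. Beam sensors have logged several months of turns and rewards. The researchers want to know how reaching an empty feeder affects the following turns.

A quick fit to all laps could report that rats return to the empty arm when attentive rats actually avoid it.

Suppose a rat spends a fraction d of laps turning one way regardless of texture, failing half of them. Otherwise, its error rate is e. The disengaged share of errors is

w = 0.5d / [0.5d + e(1 − d)].

As skill improves, e shrinks and w grows. Nearly all these errors are followed by the same turn, so they can outweigh attentive switching. Because the bias persists, old errors predict turns almost as well as recent ones, giving flat positive lag weights. Longer error runs increasingly come from disengagement, so repetition rises with run length.

A persistent, unobserved condition calls for a hidden Markov model as the primary analysis. Give each state the rule logit P(right) = bias + slope × texture, and select one to four states on held-out sessions. Take laps with over 0.8 probability of a steep-slope state, and regress turns on texture and seven original lags of rewarded and unrewarded turns.

Whether the sign reverses in mazes needs testing. Run everything on simulated state-switching rats without history effects to see how much switching the selection itself creates.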